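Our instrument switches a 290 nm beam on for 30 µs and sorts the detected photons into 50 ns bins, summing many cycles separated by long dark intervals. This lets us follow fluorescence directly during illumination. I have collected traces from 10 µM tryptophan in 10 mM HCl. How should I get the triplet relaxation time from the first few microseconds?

Change the solvent before fitting an exponential. In plain acid, light apparently shifts tryptophan slowly into a brighter protonation form, so emission grows over about 0.5–10 µs and hides the triplet relaxation. This happens in the solution, so direct time binning sees it too. Prepare 40 mM HEPES (0.238 g per 25 mL), titrated to pH 2. Despite being well outside its customary range, it evidently accelerates proton exchange enough to make the growth negligible. Compare traces from 0–40 mM at maximum power, confirm that the growth disappears and their shape stabilizes, and then fit the buffered decay.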